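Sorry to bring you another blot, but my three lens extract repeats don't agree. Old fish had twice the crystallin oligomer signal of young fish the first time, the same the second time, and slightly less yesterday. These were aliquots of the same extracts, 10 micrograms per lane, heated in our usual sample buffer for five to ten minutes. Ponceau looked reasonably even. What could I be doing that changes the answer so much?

My best bet is the sample preparation, followed by the blot itself.

1. Variable heating or aging reducer changes how much oligomer survives. Heat everything together for exactly ten minutes at 70°C with fresh 50 mM DTT. For disulfide-linked oligomers, omit DTT and block with 20 mM NEM first.

2. Ten micrograms may saturate the signal, since lens is mostly crystallin. Try 0.5, 1 and 2 micrograms with shorter exposures.

3. Large oligomers can transfer inconsistently despite even Ponceau. Use wet transfer and stain the gel afterward for leftovers.

To separate these, run fresh aliquots of both extracts on one gel, heated as usual for five or ten minutes, at two loads in duplicate. If the ratio settles near one under controlled conditions, these extracts may simply not differ.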